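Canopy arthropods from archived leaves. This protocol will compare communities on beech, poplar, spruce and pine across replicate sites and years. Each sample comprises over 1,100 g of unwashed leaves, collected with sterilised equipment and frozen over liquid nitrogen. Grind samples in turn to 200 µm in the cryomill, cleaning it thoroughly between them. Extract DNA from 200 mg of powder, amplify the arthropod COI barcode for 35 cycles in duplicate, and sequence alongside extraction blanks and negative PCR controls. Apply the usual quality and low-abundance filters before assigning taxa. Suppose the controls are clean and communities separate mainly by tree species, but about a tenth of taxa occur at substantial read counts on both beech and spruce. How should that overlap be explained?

Picture a piece of mitochondrial DNA left on a beech leaf in frass, saliva or a tiny mite. It meets sterile tools, escapes washing and is frozen, which stops nucleases and microbes for its wait in the archive. In the mill it stays cold and amplifiable while being dispersed through more than a kilogram of powder.

Its best chance of reaching a spruce sample is to lodge in the mill, and your extraction and PCR blanks would not see that happen. But it must survive thorough cleaning and then compete with all the DNA on the next 1,100 g of foliage. Even a generous 100 mg of residue would be only about one part in 11,000. To supply 1% of the template at similar DNA loads, around 11 g would have to stay behind. During the 35 cycles, our molecule is copied alongside the resident templates, so it stays rare and will probably be filtered out. An exceptionally abundant species might leave a trace, but that would not give substantial counts for a tenth of your taxa.

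The molecule has a much easier route onto both trees, which is that its species visits both. Spiders and other predators, barklice and springtails grazing on algae and fungi, polyphagous herbivores and passing flies are not tied to one host.

I would read the overlap as real sharing of generalist and transient arthropods, alongside the host specialists that separate your communities. A tenth is quite plausible, though DNA on both trees does not necessarily mean feeding on both.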